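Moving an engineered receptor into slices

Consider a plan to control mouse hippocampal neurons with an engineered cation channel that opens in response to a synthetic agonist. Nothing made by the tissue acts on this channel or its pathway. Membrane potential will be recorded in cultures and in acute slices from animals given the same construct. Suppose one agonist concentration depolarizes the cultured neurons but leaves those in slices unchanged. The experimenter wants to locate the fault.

The usual checks of access, expression and synaptic input are the right ones. A different first step is needed when tissue makes the modulator being applied. In excised Helisoma buccal ganglia, for example, nitric oxide synthase activity masks the B19 neuron's depolarization to 100 µM NOC7, and the enzyme should be inhibited before retesting. The engineered channel has no endogenous activator, so there is no corresponding production to suppress.

First, confirm that the recorded neuron expresses the construct, using its reporter and, if necessary, staining for the channel at the cell surface. Expression in culture does not guarantee expression in an animal.

Next, test delivery. Allow the bath to exchange fully, record near the slice surface, and apply agonist directly from a nearby pipette. A response to local application alone points to poor access.

Finally, if the channel is present and the drug arrives, measure input resistance and repeat the application with synaptic receptors blocked, since inhibition can offset or shunt a depolarization. Work through these checks in order and correct whichever fault they reveal.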